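A hasty reader takes "saturating repressor" to mean no expression. Yet T7 promoters, used to drive genes in engineered *E. coli*, keep working at a level that rises with promoter strength, possibly because polymerase slips in after DNA replication.

Likewise, yeast strongly secreting a protein under methanol control can stain a membrane just as darkly without methanol. Probably a little expression persists, protein accumulates and the stain saturates. Both supposed zeros retain enough activity to matter.

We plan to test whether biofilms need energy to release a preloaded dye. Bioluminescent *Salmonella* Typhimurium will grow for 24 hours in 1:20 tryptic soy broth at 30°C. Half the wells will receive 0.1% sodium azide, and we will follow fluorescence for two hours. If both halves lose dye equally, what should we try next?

Here too, a treatment is trusted to mean "off", and any surviving activity could produce the response.

| Case | Supposed zero | What may persist |
|---|---|---|
| Promoter | Full repressor | Transcription |
| Yeast | No methanol | Secretion |
| Biofilm | 0.1% azide | Metabolism |

A preservative dose leaves these biofilms active, so pumping could be mistaken for passive leakage. Silencing takes about 6% (w/v) for two hours, for reasons that remain untested.

Next, titrate 0.5–10% azide beside untreated wells, reading luminescence every 15 minutes. These quantities can kill, so weigh in a fume hood and exclude acid. Repeat the assay in the lowest dose that holds light at background. Confirm that biomass stays attached, as it does at 6%, and include a washout group. Energy-dependent release should stop under azide and resume after its removal.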